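Weeks of negative faecal cultures seem to say that a bacterium has left a mouse's gut. It may nevertheless be recovered from the intestinal contents. The reason is unknown, but the logic is general: the culture requires shedding as well as residence, so a blank cannot say which of the two is missing.

The following case shares that logic, though not a mechanism.

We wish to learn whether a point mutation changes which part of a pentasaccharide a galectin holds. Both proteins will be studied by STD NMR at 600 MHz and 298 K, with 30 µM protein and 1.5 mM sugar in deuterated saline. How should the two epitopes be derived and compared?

Residence here is contact with the protein, and shedding is the delivery of a measurable resonance. A residue in the binding site can broaden until no STD is seen, despite the 50-fold excess, probably owing to exchange between free and bound states. If only the mutant does this, it will appear to have released a residue that it still holds.

Begin with a spectrum of the sugar alone under the same conditions, and check each protein's unfiltered off-resonance spectrum against it, signal by signal. Compare percentage maps only if neither protein causes marked selective broadening. If either severely broadens particular protons, record their STD as unmeasurable and their involvement as probable. Replace that protein's map with a description combining broadened residues and those with clear STD, and state "no contact detected" only for sharp residues without STD.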